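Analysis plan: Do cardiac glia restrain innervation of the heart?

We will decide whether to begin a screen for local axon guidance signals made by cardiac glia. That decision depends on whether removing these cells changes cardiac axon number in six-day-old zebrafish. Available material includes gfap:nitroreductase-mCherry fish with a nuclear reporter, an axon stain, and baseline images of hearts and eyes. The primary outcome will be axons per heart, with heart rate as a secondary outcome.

An axon difference will justify the screen only if it can be traced to glia in the heart. Because gfap also labels the central nervous system, immersion in metronidazole cannot establish that link. We will obtain selectivity by injecting the drug into the caudal vein.

Averaging the dose over the body suggests roughly hundredfold dilution, but the heart receives the bolus before mixing is complete. Nervous tissue, although accessible to the drug, may receive too little to lose cells. This explanation is plausible but unmeasured, and evidence for sparing is thin, so selectivity will be tested before axons are interpreted.

1. A pilot will compare doses and single versus daily injections within days 3 to 5, allowing for the appearance of cardiac glia around day 4. We will adopt the lowest exposure that depletes the heart. Controls will receive matched vehicle injections.
2. We will allow about eight larvae per group for cardiac depletion and size the retinal comparison as 16 × (standard deviation / smallest important difference)². If the standard deviation is 1.5 times that difference, we will need 36 per group.
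3. On day 6, we will count labeled cells and measure background-subtracted mCherry in heart and retina. Loss in each will equal 1 − treated mean / vehicle mean.
4. Analysis will proceed only if cardiac loss is clear and the retinal confidence interval excludes a loss defined beforehand as unacceptable. A nonsignificant retinal test will not suffice. If both signals fall, we will repeat at a lower dose.
5. We will inspect brain and spinal cord directly, since injury there could change innervation.
6. We will compare axon counts and heart rate between groups, then repeat those comparisons after laser ablation of cardiac glia, using separate laser controls.

The screen will go ahead if selectivity holds and both forms of ablation change innervation similarly.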